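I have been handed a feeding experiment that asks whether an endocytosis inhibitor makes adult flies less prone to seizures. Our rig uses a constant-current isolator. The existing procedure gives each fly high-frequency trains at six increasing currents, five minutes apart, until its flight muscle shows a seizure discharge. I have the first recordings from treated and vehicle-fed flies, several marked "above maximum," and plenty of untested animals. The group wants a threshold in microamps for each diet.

Every response after the first step comes from a fly that has already been stimulated. Trains too weak to cause a seizure can apparently suppress later ones despite five-minute rests, and controlling current instead of voltage does not remove that history. If the diets differ in this protection, treating "above maximum" as a high threshold could make the inhibitor look like an anticonvulsant. The evidence is limited to small genotype comparisons from one laboratory, so I need to test it here.

First, I will pilot a starting current comfortably above the level where responders usually seize, leaving pulse width alone. Suppose that is step four. I will then randomize fresh flies from each diet to steps one through six or steps four through six. Trains and rests will be identical, and testing will end at the first seizure. Single-pulse giant fiber responses will tell me whether a quiet preparation still works.

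My main outcome will be the fraction seizing, with diets compared by Fisher's exact test within each schedule. I will list first-seizure currents separately for low-start responders, labeled as a selected subset. The short schedule cannot resolve thresholds below its opening current.

Next I will calculate D, the treated-minus-vehicle difference with the low start minus that difference with the high start. Its standard error is about √Σ[p(1−p)/n], using each of the four groups' seizing fraction p and size n. Twenty flies per group leaves a 95% interval near ±40 percentage points, so I could only detect a large interaction.

Fixed thresholds predict matching fractions across schedules within a diet, and I will check that before fitting any censored model. Resistance on both schedules would support lower baseline susceptibility. Resistance only with the low start would suggest stimulation history. To separate that from time on the mount, I will add high-start flies that first wait 15 minutes.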